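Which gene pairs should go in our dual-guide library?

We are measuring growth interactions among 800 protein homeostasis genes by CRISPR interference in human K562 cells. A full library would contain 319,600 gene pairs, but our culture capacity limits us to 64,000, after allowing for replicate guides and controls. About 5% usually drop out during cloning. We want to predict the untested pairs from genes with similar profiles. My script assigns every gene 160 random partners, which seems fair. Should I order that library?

I would redesign it so that all genes are tested against the same randomly chosen partners.

Your predictor has to compare genes over the partners they have in common. With N = 800 and usable coverage f = 0.19, scattered pairs provide about Nf² = 29. Assigning exactly 160 to each gene leaves that average essentially unchanged. A common panel provides roughly N(1 − √(1 − f)) = 80 before setting anything aside. Better neighbor identification is the likely, though unproven, reason panels can win at 50% coverage or less. From 60% upward I would scatter, and in between there is no clear answer.

**Build the library.** Reserve at least 2,000 slots, then maximize m subject to m(800 − m) + m(m − 1)/2 ≤ 62,000. You get 81 genes and 61,479 pairs. Pick those genes by lottery and pair each with all 799 others. Fill the last 2,521 slots with random pairs among the 719 nonpanel genes as your test set.

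**Find neighbors.** For each gene, order the others by Euclidean distance across shared partners. Divide the summed squared differences by the partner count before taking the root, since dropout makes counts unequal.

**Predict.** Describe pair A–B with 35 numbers. Five are A's scores with B's closest neighbors that were measured against A, and five are the reverse. The other 25 are scores between the two genes' neighbors, reaching further down both lists wherever a score is absent. Fit a linear regression to these, which generally does better than averaging them.

**Validate.** Keep test scores out of similarities, features and training, then calculate their correlation with the predictions. Cross-validation within the panel data may say little about the untested block.

Your coverage is low, so accuracy may be modest. Positive interactions and genes resembling nothing in the panel are especially doubtful. Results across labs are also inconsistent, and another imputation method might prefer another layout. Before ordering, estimate the benefit by repeatedly thinning a comparable dense map to 19% under each design, if one is available.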